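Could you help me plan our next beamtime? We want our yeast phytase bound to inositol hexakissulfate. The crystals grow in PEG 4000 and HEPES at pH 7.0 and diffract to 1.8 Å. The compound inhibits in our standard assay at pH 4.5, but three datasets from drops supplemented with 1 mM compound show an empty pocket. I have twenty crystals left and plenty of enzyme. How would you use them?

Measure IC50 from pH 7.0 down to 2.5, at fixed substrate concentration, before spending another crystal. Such charged analogues can weaken roughly a hundredfold across 2.5 units, so your drops may barely support binding. Precedent is limited, and your curve should choose the pH.

Move a few crystals to the most inhibitory pH they tolerate, in fresh PEG solution with nearly saturated inhibitor. Use about 0.5 M buffer so that neither carryover nor ligand shifts the pH. Soak for about fifteen minutes, then cryoprotect with pH, buffer and inhibitor unchanged.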